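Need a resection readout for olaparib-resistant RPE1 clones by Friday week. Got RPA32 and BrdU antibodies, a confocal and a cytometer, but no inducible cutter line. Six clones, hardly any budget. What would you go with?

I'd use flow cytometry for chromatin-bound RPA32 after camptothecin. It needs no cutter, handles six clones in one run and lets you compare S-phase cells directly, which matters if the clones cycle differently.

Take the cells off olaparib for a few days, then give 1 µM camptothecin or DMSO for an hour. Harvest about a million per sample, extract in 0.2% Triton X-100 in PBS for 5 to 10 minutes on ice, and fix in 4% paraformaldehyde for 15 minutes. Stain for RPA32, starting around 1:200, and add DAPI. Extracted cells are easily lost, so keep BSA in the washes.

Include the sensitive parent, a secondary-only control and, if available, wild-type RPE1. Report median S-phase RPA signal above the DMSO control, relative to the parent. Pilot the extraction this week, then run three replicates.

Confirm interesting clones by native BrdU on the confocal, which is also your fallback if flow disappoints. Label with 10 µM BrdU for 24 hours, treat, extract and fix on coverslips, then stain without denaturing so that only single-stranded DNA shows.

Camptothecin damage depends on replication, so check slow growers with irradiation or zeocin if you can borrow either. Unchanged resection is also a plausible result, since resistance can come from drug efflux or fork protection.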